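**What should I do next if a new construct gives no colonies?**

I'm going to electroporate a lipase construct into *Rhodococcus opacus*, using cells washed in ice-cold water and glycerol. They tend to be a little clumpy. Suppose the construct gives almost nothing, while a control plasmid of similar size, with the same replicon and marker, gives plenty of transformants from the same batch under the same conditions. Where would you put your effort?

I would work on the construct and leave the cell preparation alone.

Cold washes are worth questioning when the cells themselves transform poorly. Fresh *Nocardia cholesterolicum* NRRL 5767, for example, yields many more transformants when prepared at room temperature, and poor yields in another strain justify trying both temperatures. In your case, however, a comparable plasmid transforms the same batch well. Those cells can take up DNA, survive the pulse and grow under selection, clumps included. The difference lies in what you are adding to them.

Work through it in this order.

1. Measure the construct's concentration, preferably with a fluorescent DNA assay. RNA contamination can inflate an absorbance reading, leaving you with less plasmid than you think.
2. Run uncut and digested samples on a gel to look for degradation, a wrong size or a rearrangement.
3. Clean up the DNA and elute it in water. Residual salt can shorten the pulse or cause arcing, so compare its time constant with the control's.
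4. Sequence the plasmid, paying attention to the replicon and resistance marker as well as the insert. A construct can propagate in *E. coli* while carrying a defect in the parts that *Rhodococcus* needs.
5. Check that both plasmids came from the same cloning host, since methylation can affect whether the recipient restricts incoming DNA.
6. Repeat the electroporation with equal amounts of fresh construct and control, plus a no-DNA sample. Use one batch of cold-washed cells and identical recovery and plating.
7. Count the colonies and confirm several construct colonies by PCR.

If clean, correct DNA still fails while the control succeeds, the insert may be burdening the cells or carrying sites that they restrict. A version with a weaker or inducible promoter would be a sensible next attempt.

Keep your ice-cold washes, and start by making and checking a new plasmid prep.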